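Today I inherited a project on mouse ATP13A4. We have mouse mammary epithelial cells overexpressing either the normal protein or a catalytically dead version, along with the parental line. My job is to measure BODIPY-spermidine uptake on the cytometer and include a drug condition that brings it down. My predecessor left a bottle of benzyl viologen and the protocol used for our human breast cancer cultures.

The sensitivity of polyamine uptake to a blocker can depend on the cell line. Benzyl viologen lowers native uptake in some human breast cancer cells, but can do nothing in epithelial cells overexpressing ATP13A4. It might act on a step before the pump, although that is unproven. I therefore cannot assume the inherited protocol will work.

My first choice is the competing substrate MGBG, methylglyoxal bis(guanylhydrazone). All three lines will get 10 µM MGBG or vehicle for 30 minutes, followed by two hours with 1 µM BODIPY-spermidine. Then I will wash them and record mean fluorescence and viability, since extra ATP13A4 can sensitize cells to MGBG. I am looking for a drop in the wild-type overexpressers with little change in the other two lines.

The overexpression evidence comes from a single cell background, so my mouse pilot should also include benzyl viologen at 1 mM for 90 minutes. If either compound does nothing while wild type far outshines the dead version, I will doubt the compound and trust the genetics.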